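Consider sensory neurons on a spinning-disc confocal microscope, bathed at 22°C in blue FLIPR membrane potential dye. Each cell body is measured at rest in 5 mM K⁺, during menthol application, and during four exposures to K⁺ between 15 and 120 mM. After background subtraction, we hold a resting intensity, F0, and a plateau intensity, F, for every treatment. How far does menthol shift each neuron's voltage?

The anionic dye accumulates as the interior becomes less negative. Treating this as a Boltzmann distribution with apparent charge z gives ln(F/F0) = |z|ΔV/(25.4 mV).

When K⁺ sets the potential, Nernst gives ΔV = (25.4 mV) × ln(K/5) + c, where c absorbs the departure at rest. Substitution yields ln(F/F0) = |z| ln(K/5) + b. Fit this line above 10 mM, then convert menthol responses by ΔV = (25.4 mV/|z|) × ln(F/F0). The error relative to voltage clamp can be as little as about 10%, although direct support in neurons is lacking.

Now suppose the assumed voltages are wrong. The fluorescence is unchanged, so fitted |z| = true |z| × (actual span/assumed span). Since z should be near −0.7, the fit provides its own check.

Goldman-Hodgkin-Katz with borrowed permeabilities can make the assumed span too narrow. Halving it doubles |z| and halves every answer, so magnitudes from 1 upward suggest underestimates.

If K⁺ fails to dominate, as happens even in HEK cells, the actual span narrows instead. Magnitudes well below 0.6 may therefore signal overestimates of twofold or more. Test those calibrations by perforated-patch clamp with simultaneous imaging before use.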